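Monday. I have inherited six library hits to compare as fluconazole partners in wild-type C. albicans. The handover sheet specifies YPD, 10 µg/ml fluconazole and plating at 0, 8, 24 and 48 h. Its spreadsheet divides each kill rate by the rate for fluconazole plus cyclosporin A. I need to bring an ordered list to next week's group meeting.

What would that ratio tell me? Only which hit starts fastest. Cyclosporin cultures can regrow by the third day, while an equally quick partner holds counts down, and stopping on day two could hide the difference.

I'll add a 72 h plating for every flask, however empty it looks, spreading 100 µl of washed, undiluted sample alongside dilutions. My ranking column becomes log₁₀(starting CFU/ml) − log₁₀(72 h CFU/ml). Anything below 10 CFU/ml ties for first. I don't know whether these particular hits allow recovery, so that last plating has to decide.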